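Seeing a partly digested membrane complex at its usual place in a gradient, you might declare it complete. It can nevertheless have shed a piece rich in ligand label, possibly through detergent action. Read only that peak, and an important binding region looks minor.

Similarly, one end of the proteoglycan versican looks scarce after diseased aortic extract is enriched by charge. Its cleaved fragments lack charged sugars and come off the column earlier. In each case, apparent scarcity reflects which fraction was chosen.

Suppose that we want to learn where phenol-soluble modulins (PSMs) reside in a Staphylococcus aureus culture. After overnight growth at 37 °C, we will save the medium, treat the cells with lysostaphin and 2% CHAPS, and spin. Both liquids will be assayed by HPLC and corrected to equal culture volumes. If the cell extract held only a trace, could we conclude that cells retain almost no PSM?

This again infers absence from a selected fraction, although material with different binding habits can end up elsewhere.

| Case | Measured | Overlooked |
|---|---|---|
| Complex | Main peak | Top of gradient |
| Versican | Late fraction | Early fractions |
| PSMs | Cleared lysate | Possibly debris |

The cells' share would probably be understated, and the medium's overstated. Unlike the fragments, the missing PSM has not been located. Adsorption to released proteins or lipids is only a proposal.

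**What to conclude and do:** The claim would not follow. A cleared lysostaphin lysate is no total, since it yields less PSM than a CHAPS wash of intact cells, at least in the strain examined. Wash an undigested pellet from 5 ml in 300 µl of 6 M guanidine hydrochloride, vortexing for 10 minutes, and clear it at 20,000g for 5 minutes. Compare this with the medium, expecting roughly 10–20% of recovered PSM on the surface, and leave the intracellular amount undetermined.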